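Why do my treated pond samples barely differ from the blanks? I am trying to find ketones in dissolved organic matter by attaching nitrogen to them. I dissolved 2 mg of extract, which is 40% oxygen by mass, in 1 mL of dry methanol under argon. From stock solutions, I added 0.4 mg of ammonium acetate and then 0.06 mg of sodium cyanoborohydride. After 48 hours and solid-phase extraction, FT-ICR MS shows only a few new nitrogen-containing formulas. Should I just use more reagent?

Yes, increase both reagents, to about 39 mg of ammonium acetate and 6.3 mg of sodium cyanoborohydride.

Weak labeling of natural organic matter can sometimes mean too much reagent. That concern arises at large excesses, around 50 equivalents of ammonium and 10 of hydride per sample oxygen, where the nitrogen-containing signal can drop to about half its peak.

Your amounts rule that out. Your sample contains 2 × 0.40 ÷ 16 = 0.05 mmol of oxygen. You added roughly 0.005 mmol of ammonium and 0.001 mmol of hydride, or 0.1 and 0.02 equivalents. That is a hundredth of the usual starting dose of 10 and 2, so your reading of a reagent shortage is the right one.

Repeat with the larger amounts, adding the hydride 30 minutes after the ammonium, and keep your 48 hours and reagent-free controls. Evaporate, redissolve at pH 2 in a fume hood because hydrogen cyanide can evolve, and extract. Look for gains of 1.0316 Da per ketone, and expect some precursor to survive.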